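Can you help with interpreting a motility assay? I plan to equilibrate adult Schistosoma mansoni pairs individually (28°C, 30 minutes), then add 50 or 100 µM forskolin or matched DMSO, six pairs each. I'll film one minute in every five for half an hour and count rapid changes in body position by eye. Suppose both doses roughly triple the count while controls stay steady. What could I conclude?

You could conclude that forskolin markedly increases the motility of adult pairs under these conditions, with no evident extra effect from raising the dose from 50 to 100 µM.

Counting by eye does involve judgement about what qualifies as a rapid movement. That could shift borderline calls and alter a modest difference, but to create a tripling you would have to count about two spurious movements for every real one, and only in treated worms. A change this large should be obvious on the films, and a consistently strict or lenient threshold would apply to controls too. Scoring coded clips is an easy way to firm up the exact figure.

The steady DMSO controls argue against solvent, handling or time at 28°C as the cause. Analyse each pair as one replicate, giving six per group, with its successive clips as repeated measurements. Since forskolin activates adenylyl cyclase, the result is consistent with cAMP stimulating motor activity, and the similar responses suggest that the effect is near its plateau by 50 µM.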